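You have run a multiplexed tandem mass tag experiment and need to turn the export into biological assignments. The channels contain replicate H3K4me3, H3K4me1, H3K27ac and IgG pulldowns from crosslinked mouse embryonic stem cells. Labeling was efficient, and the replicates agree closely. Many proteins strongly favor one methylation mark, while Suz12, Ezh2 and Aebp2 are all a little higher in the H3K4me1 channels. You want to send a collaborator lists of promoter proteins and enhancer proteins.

Keep those three proteins off the enhancer list. They belong to PRC2, and a slight H3K4me1 excess is expected even when that complex is bound at bivalent promoters.

The cause lies in the chromatin. Each pulldown collects a protein from marked fragments across its whole footprint, regardless of how its peaks are annotated. Polycomb footprints stretch around weakly active promoters, through regions where H3K4me3 and H3K4me1 are comparably scarce. The channels come out almost even, and choosing the higher one turns a small lean into a wrong label. Precise reporter measurements may even make that lean statistically significant. Matching replicates and subunits offer no protection, because they all draw on the same regions.

To prepare the lists, work through these steps.

1. Average the replicate intensities and keep proteins at least fivefold over IgG, remembering that reporter ratio compression can understate enrichment.
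2. Divide H3K4me3 by H3K4me1. Record the ratio, with a tentative promoter call above one or enhancer call below one.
3. Most importantly, search by name for every PRC1 and PRC2 subunit and mark it unreliable. Include those leaning toward promoters, as PRC1 can. Relabel their enhancer calls as possible occupancy around repressed promoters.
4. List the remaining close calls as ambiguous. They do not necessarily bind both element types.
5. For well-detected proteins, divide H3K27ac by the higher methylation signal to get a rough activity ranking. A low result with a close call suggests repressed promoters without proving it. The detection floor of about 0.1 used for emPAI scores does not transfer to reporter intensities.
6. Correlate binned ChIP-seq signal with both marks wherever data exist, and examine complete domains with several kilobases of flank. Define a close call from the margins of the errors, then tabulate promoter and enhancer accuracy with and without Polycomb.

The evidence for this behavior covers few conditions, so repeat the last check whenever the cells, crosslinking or quantification change.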